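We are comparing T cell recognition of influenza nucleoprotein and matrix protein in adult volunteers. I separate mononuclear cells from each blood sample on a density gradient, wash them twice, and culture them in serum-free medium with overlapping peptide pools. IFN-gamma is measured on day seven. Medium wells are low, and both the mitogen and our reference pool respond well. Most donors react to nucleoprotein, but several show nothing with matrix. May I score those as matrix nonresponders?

Yes, you may. Week-long peptide cultures can give false negatives in diluted whole blood, probably through protease digestion, and there you would use recombinant protein. You have washed the plasma away and are culturing isolated cells, where pools remain appropriate. Subtract each donor's medium value, apply your usual threshold, and report those below it as having no detectable matrix response. Evidence on this distinction is limited and mixed across labs, so check that a same-format control responds in every run. Your reference pool already does, so carry on.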